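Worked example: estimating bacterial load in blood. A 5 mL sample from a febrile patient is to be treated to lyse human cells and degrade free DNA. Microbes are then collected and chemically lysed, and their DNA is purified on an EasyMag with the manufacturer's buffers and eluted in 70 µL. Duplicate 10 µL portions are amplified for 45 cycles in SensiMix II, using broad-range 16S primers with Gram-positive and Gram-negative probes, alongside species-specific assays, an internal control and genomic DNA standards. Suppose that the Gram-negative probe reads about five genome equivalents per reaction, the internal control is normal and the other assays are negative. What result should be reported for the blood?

Let's start with the arithmetic. Five genome equivalents in 10 µL means 35 in the eluate, or about seven per mL of blood before allowing for losses. That is plausible for bacteraemia, but suppose we reported it and the blood was actually sterile. Which step would our controls have missed?

The internal control shows that amplification works, and the standards convert Ct into copies. Neither tells us where the DNA came from. We degrade free DNA early, so anything introduced afterwards by lysis reagents, extraction buffers, silica or master mix survives. Polymerase preparations and buffers commonly carry bacterial DNA, especially from Gram-negative organisms, and broad-range primers will readily detect it over 45 cycles.

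How much would we need? Five genomes amount to roughly 25 femtograms, well within ordinary reagent background. Duplicates would agree because they share the eluate and mix. The negative species assays fit contamination too, although an organism outside the panel remains possible. With no extraction blank described, we have nothing to separate these explanations.

We should therefore report no specific target detected, with a low-level broad-range Gram-negative signal that cannot be distinguished from reagent background. We should not report Gram-negative bacteraemia or seven genomes per mL. Background is the likeliest source, though infection is not excluded. We need several blanks and uninfected blood samples taken through the whole process with the same reagent lots, plus no-template controls, to set a threshold. Meanwhile, blood cultures and the clinical picture should guide care.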